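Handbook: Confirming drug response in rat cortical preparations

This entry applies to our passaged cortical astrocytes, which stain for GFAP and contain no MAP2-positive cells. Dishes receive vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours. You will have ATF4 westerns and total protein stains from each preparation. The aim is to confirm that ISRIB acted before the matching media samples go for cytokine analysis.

1. Confirm the cell type on the culture record. ATF4 can mislead in cortical neurons, where ISRIB may partly restore translation yet spare ATF4, unlike a PERK inhibitor. That finding is tentative and varies by lab, so anyone using neurons should check both outputs. These dishes contain no neurons, and non-neuronal cortical cells are expected to lose ATF4 with ISRIB. The standard blot is appropriate.

2. Normalize unsaturated ATF4 bands to total protein, so that uneven loading cannot imitate a drug effect.

3. Check that thapsigargin raised ATF4 well above vehicle, because suppression cannot be judged without induction.

4. Calculate (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle). A value approaching one shows that the drug acted, and the media can go for analysis. Single-cell staining and translation labeling are unnecessary for this decision.

5. If the band remains strong, troubleshoot normally. Check the dilution and compare the aliquot with fresh stock in HEK293 cells, since faulty dosing or inactive drug is a reasonable first suspicion here.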